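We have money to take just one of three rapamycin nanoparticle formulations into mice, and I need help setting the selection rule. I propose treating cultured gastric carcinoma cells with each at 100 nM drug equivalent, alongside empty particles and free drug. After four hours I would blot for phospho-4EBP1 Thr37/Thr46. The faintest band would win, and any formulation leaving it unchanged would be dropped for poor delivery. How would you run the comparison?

That rule could discard a formulation that delivers perfectly well. The antibody adds together singly and doubly phosphorylated 4EBP1, and high-dose rapamycin drives the first up and the second down in MKN45 gastric carcinoma cells. At 100 nM, treat that split as possible without assuming it. An unchanged band might conceal two large changes.

Probe every lysate for RPS6 pSer235/pSer236, 4EBP1 pSer65/pThr70 and both total proteins. Expect free drug to lower phosphorylation; if nothing falls, check the stock and dosing before ranking anything.

To resolve Thr37/Thr46, label cells for six passages with light or Lys+8/Arg+10 medium. Give empty particles to light cultures and loaded particles to heavy ones. Combine equal protein from urea lysates containing phosphatase inhibitors, digest with trypsin, desalt, and capture peptides with your antibody on beads. Linear-mode MALDI separates the forms by about 80 Da, giving each a heavy/light ratio. Capture total 4EBP1 separately.

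Advance the formulation that most consistently lowers the double form and the other sites, even if its Thr37/Thr46 band stays dark.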